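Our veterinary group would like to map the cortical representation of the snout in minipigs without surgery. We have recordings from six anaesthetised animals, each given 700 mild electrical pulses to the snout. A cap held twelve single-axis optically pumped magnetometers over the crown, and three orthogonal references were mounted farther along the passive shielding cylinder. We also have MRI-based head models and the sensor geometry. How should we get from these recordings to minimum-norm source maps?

Build two pipelines that differ only in first-order homogeneous field correction (HFC), and treat the corrected one as your provisional choice. Reference regression alone can leave enough nearly uniform interference to bury a response or displace its source. HFC removes that field, together with whatever part of the brain's field looks uniform. Even losing half the amplitude is worthwhile if much less than half the noise remains.

Begin with mains notches and a band-pass such as 3–150 Hz. Drop faulty channels now, or HFC will mix their noise into the others. Then regress the references from each cap channel.

For the corrected branch, write the n sensors' unit orientations as an n × 3 matrix N. Calculate M = I − N pinv(N), and multiply both the data and the lead field by it. Cut epochs, estimate covariances and compute the inverse at rank n − 3. Stay at first order, since you cannot spare the eight dimensions that second order takes. Give the uncorrected branch exactly the same channels and trials.

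Base the decision on signal-to-noise ratio, defined as |peak mean − baseline mean| / baseline standard deviation. Use a narrow window at your animals' early response latency and a quiet prestimulus baseline, identical for both branches. Keep HFC if sensor and source ratios improve across animals and the maximum is plausible for snout somatosensory cortex. If possible, decide on half the trials and report the remainder.

Support for this approach is narrow and comes from human recordings, so check your geometry too. A pig's flat crown may leave the sensors almost parallel, and if they see just one field lobe, HFC could erase most of the response. For the expected source's lead field l, confirm that ‖Ml‖/‖l‖ exceeds the fraction of baseline noise surviving correction.

Finally, display lead-field norms across the cortex. Treat peaks in weakly sensed regions sceptically, however convincing their statistics look.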